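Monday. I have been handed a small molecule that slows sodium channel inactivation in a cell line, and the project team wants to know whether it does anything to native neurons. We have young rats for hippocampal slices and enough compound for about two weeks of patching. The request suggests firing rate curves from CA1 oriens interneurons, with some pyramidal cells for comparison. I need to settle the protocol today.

What would a flat firing curve tell me? It would say very little, because rates during long steps can stay put while a cell becomes much easier to fire synaptically. Somatic current probably skips dendritic amplification. I need each cell poised where a few millivolts decide whether an EPSP becomes a spike.

I will cut angled parasagittal slices to preserve connections and record in whole-cell current clamp near −60 mV, with no more than 50 pA of holding current and no synaptic blockers. Schaffer collateral shocks will drive pyramidal cells directly and oriens cells through them. Alveus shocks will let me skip that relay.

The essential part is to find, for each cell, the intensity giving four to six spikes from ten shocks at 1 Hz, then repeat at exactly that intensity in the compound. The change in probability is my main outcome. I should expect pyramidal cells to rise too, even with inhibition working, so vehicle has to be my negative control.

Afterward I will retune to 50% firing and divide the new intensity by the old. A ratio below one means greater excitability. At that matched probability I will compare thresholds, taken where dV/dt reaches 10 mV/ms, and cross-check with 10 ms somatic pulses at rheobase. Throughout, I will follow the fiber volley and field EPSP slope in case the input itself changes.

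Ten trials will serve for group means. The standard error of one cell's change is sqrt[(p1(1−p1) + p2(1−p2))/n], with p1 and p2 the probabilities before and after and n the trials per condition, so ten leaves me about 0.22. To label individual cells I would collect fifty and require a change beyond both two standard errors and my time-matched vehicle range, though that rule is unvalidated.

My expectations come from Hm1a in juvenile mice, so I will run 50 nM Hm1a in some rat slices to check that they transfer.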